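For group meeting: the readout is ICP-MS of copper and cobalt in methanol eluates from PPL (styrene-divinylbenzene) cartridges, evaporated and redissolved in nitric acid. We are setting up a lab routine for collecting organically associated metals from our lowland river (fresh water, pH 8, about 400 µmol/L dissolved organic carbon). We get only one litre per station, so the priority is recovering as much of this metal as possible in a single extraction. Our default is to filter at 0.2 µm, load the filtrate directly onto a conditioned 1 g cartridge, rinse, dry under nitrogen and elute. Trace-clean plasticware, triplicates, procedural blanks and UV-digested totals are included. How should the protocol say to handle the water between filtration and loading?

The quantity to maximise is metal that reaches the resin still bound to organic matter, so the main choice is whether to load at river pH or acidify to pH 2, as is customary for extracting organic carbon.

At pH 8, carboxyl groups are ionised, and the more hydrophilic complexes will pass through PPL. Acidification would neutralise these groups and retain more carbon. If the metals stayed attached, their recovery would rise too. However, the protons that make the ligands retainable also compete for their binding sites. The decision therefore turns on whether acid lowers the metal carried per unit carbon by a larger factor than it raises carbon retention. A complex that survives at pH 8 but passes through the resin is lost just as completely as one that dissociates.

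Neither factor can be calculated from the stated pH and carbon concentration, so the limited experimental evidence on river extractions has to supply them. Acidification typically improves carbon retention from fresh water about fourfold, while the extract keeps roughly half its copper per unit carbon and nearly all its cobalt. Retention wins for both metals, giving about double the copper and a still larger gain in cobalt. The copper advantage fades in brackish water, but this river is fresh. Loading portions of one test water at each pH and comparing blank-corrected yields would show the local size of the benefit.

Capacity is no obstacle, because one litre contains 4.8 mg of carbon, about 0.5% of the sorbent mass. Acid may redistribute metal among ligands, which would matter for a study of intact complexes, but the stated priority is yield.

The protocol should read: “After filtration at 0.2 µm, adjust the filtrate to pH 2 with trace-metal-grade hydrochloric acid, mix and load. Use 0.01 M hydrochloric acid for the final conditioning wash and the rinse.”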